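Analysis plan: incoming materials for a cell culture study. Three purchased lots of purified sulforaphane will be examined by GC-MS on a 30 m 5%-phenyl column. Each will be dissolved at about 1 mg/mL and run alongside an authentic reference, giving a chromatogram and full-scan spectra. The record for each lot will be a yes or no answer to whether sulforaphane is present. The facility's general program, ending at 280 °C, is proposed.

Oven temperature needs special attention when sulforaphane peak areas are to become amounts. Heat in the column converts some of the compound to 3-butenyl isothiocyanate, so quantitative work calls for a 150 °C hold through elution and a 225 °C inlet split 20:1. The extent of loss on a 30 m column is not established.

This study requires only confirmation of presence, in concentrated solutions. Partial breakdown leaves the retention time and spectrum of the surviving sulforaphane available for that purpose, so the general program is adequate.

We will inject a solvent blank, the reference and the three lots under identical conditions, with blanks between them. For each candidate peak, we will compare the retention time and background-subtracted spectrum with those of the reference. A broad hump just ahead of the peak will not count against a lot, since it can form during the run. Areas will not be converted to purity or concentration.

All lots will be run on the general ramp, and each that matches on both criteria will be recorded as containing sulforaphane.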